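Can a well-supported observation still be false? When single nuclei are genotyped from amplified transcripts, accepting every molecule with ample reads and a valid cell barcode can yield far too many mutants. Amplification and barcode errors may be responsible. Wherever normal cases abound, occasional misreadings can crowd the exceptional category.

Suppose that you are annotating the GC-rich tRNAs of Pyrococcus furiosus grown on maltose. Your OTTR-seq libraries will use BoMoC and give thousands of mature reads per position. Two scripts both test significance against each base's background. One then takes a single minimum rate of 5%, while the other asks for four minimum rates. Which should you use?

| Genotyping | tRNA mapping |
|---|---|
| Many normal nuclei | Many unmodified positions |
| Spurious molecules | Background misincorporation |
| Ample read support | A small p value |
| Excess mutants | Excess modifications |

The match predicts overcalling, but the remedy is particular to this protocol. Apparently unmodified G and C often exceed 5%, and deep coverage makes the noisier ones significant even against their own base's background.

Choose the second script. Set background at each base's 75th percentile and require an adjusted p below 0.05. Start with cutoffs of 10% for G and C and 5% for A and U, reporting significant sites beneath them as moderate-confidence.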